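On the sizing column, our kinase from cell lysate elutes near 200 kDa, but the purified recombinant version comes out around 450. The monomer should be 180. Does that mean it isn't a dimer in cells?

No. It suggests that the kinase is mostly monomeric in your lysate, but lysis and chromatography dilute it enough to separate a weak dimer. Recombinant protein is usually loaded at a much higher concentration, which is my best guess for the difference. Dimers may also be confined to membranes and lost in the clearing spin. And 450 kDa doesn't prove a dimer, since elution depends on shape as well as mass.

I'd work through it in this order:

1. Run both samples in the same buffer, diluting the recombinant protein toward the endogenous concentration and detecting it by blot. A shift toward 200 kDa supports reversible self-association.

2. If it stays at 450, spike it into lysate and into lysis buffer alone. A shift only in lysate points to a cellular factor or proteolysis, so check that the band is full length. If buffer alone shifts it, a detergent such as Triton X-100 might be separating the subunits, so try lysing in 0.3% CHAPS and rerun the column. Check the tag too, because GST itself dimerizes.

3. Measure the recombinant mass by SEC-MALS or mass photometry. A dimer should be about 360 kDa, although a weak one may dissociate at the nanomolar concentrations used for photometry.

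4. Test cells by co-immunoprecipitating two differently tagged copies expressed near endogenous levels. Crosslink before lysis with 0.5 to 1 mM DSP in PBS for 30 minutes, quench with Tris, and omit reducing agents until elution. Mix separately transfected cells as a control for association after lysis.

Blot the pellet from your clearing spin as well, since the column only reports on what you extracted.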